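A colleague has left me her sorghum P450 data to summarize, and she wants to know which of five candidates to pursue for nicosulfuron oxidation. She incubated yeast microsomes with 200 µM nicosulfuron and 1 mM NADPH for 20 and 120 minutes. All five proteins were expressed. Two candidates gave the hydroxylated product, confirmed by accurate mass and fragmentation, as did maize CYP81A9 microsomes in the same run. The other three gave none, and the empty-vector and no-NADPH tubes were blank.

The main thing is to match the positive control to the question, and it matches: CYP81A9 oxidized nicosulfuron in microsomes, in this very run. I can read the results as they stand.

I would hesitate if the format had never been shown to work for this herbicide. Intact yeast can miss nicosulfuron turnover, and microsomes can miss pinoxaden or clodinafop turnover that a day of whole-cell feeding reveals. In those cases, neither expression nor a control on some other compound would justify a negative call. Here the assay has demonstrably detected the exact reaction we care about, and the 120-minute incubations already gave weak enzymes their chance. There is no reason to add a feeding experiment.

I'll report two candidates as nicosulfuron hydroxylases, since their product is identified, depends on NADPH and is absent with empty vector. The remaining three go down as having no detectable activity on nicosulfuron under these conditions, with no claim about other herbicides. My recommendation is to pursue the two active enzymes, and I'll send her the summary today.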